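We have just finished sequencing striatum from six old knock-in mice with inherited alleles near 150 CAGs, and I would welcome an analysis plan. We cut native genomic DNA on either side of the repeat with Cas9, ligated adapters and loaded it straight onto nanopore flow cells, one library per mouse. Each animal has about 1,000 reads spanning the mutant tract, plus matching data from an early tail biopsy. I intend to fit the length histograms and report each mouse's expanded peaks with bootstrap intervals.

A rushed table without error bars would make a bump of ten reads look as solid as a peak of three hundred. Your bootstrap addresses that, and you can proceed with one library per mouse.

Resampling reads would fall short if they were PCR products. Expanded repeat peaks can move and change height between amplifications, possibly because far fewer templates are copied than are added, so every animal then needs independent reactions. You loaded native DNA, however. Each read comes from an original strand, and you can count the molecules sampled.

1. Keep reads that cover both flanks, applying the same quality filter to every mouse. Count paired strands from one duplex only once.
2. Call repeat lengths, and compare the two read orientations, because nanopore errors in repeats can depend on strand.
3. Use each tail sample to set the inherited length and the baseline width, which includes sizing error. Avoid interpreting features narrower than that.
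4. Fit Gaussian mixtures to the individual striatal read lengths, choosing the number of components by a standard criterion such as BIC.
5. Resample each mouse's reads with replacement about 1,000 times and refit. Take the central 95% of the estimates as intervals for position and share.
6. Check the scale against the binomial standard error, √(f(1 − f)/n), where f is the share and n is the read count. A well-separated 10% peak among 1,000 reads has a standard error near one percentage point. Overlapping peaks will be less certain.
7. Tabulate positions, shares, intervals and supporting read counts. Where components cannot be separated, give the overall expanded fraction.

Describe the shares as fractions of spanning reads, since recovery can vary with fragment length. The data you already have are suitable for this analysis.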